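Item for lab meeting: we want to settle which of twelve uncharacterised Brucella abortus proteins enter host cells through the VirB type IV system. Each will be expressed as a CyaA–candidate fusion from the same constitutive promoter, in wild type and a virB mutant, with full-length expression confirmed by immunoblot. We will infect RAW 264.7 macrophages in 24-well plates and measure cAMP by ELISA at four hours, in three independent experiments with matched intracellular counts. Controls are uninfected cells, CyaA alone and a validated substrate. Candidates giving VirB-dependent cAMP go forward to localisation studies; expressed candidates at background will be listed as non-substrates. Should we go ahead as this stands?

The ELISA registers cAMP, which rises when enough active CyaA has reached calmodulin in the host cytosol by the time you lyse the cells.

A positive could also arise from the macrophage's own response to infection, or from fusion protein released by damaged bacteria. CyaA alone and the virB mutant address these, and matched intracellular counts exclude a simple difference in bacterial load. Four hours is also early enough to precede most of the mutant's survival defect. VirB-dependent cAMP is therefore good grounds for going on to localisation.

Background cAMP has more explanations. The immunoblot excludes absent or truncated protein, but does not show that a fusion can be exported. Placing CyaA at the N terminus leaves the usual C-terminal type IV signal free, yet my recollection is that some Brucella effectors depend on N-terminal sequences, which this arrangement could mask. Timing matters too. VirB is induced after uptake as the vacuole acidifies, so at four hours it has been working only briefly. Constitutive expression supplies the candidate early, but cannot supply the apparatus or any chaperone it needs. A slowly or later delivered substrate could thus look exactly like a protein that never leaves the bacterium. Your validated substrate shows that the assay works for that protein, without establishing its sensitivity for twelve others.

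Go ahead with the screen, but do not list the negatives as non-substrates, because that risks discarding real effectors. Record them as not detectably translocated with this fusion at four hours. Since you want to settle all twelve, retest the negatives with CyaA at the other terminus and include a later time point for both orientations, bearing in mind that the mutant's declining numbers will make late positives provisional.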